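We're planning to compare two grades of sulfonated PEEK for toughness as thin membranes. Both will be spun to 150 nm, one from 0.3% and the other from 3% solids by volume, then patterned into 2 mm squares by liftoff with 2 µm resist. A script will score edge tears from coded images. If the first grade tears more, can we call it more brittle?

Best answer: People will ask about biased scoring, which your script and coded images take care of. The harder issue is that equal dry coatings are being delivered in very unequal volumes over the same obstacle. The deeper the liquid, the further drying must progress before the obstacle protrudes, and probably the greater the chance of a film running straight over it. Such a film has to tear at liftoff, whatever its toughness.

Dry thickness divided by volume fraction gives 50 µm for your first grade and 5 µm for your second. Both exceed the wall, to different degrees, so you could mistake a casting difference for brittleness.

For your polymer this is conjecture, borrowed from modest experience with Nafion. There, the advice is to distrust a tenfold margin over the dry film and begin at 15–20 µm, roughly a hundredfold, so that pads separate as solvent leaves. Try that height on coupons, after checking solvent compatibility, and cast both grades at the same solids fraction. Verify thickness within the squares, and confirm that neither film is continuous over the walls before comparing damage.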